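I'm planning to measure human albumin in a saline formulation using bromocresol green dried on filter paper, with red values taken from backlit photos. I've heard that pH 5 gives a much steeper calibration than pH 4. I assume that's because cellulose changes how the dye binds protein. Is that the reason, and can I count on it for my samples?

With bovine albumin in saline, pH 5 gives two to three times the slope. The cause is unsettled. The dye may simply be nearer its colour transition, which needn't involve cellulose at all. The gain isn't established for human albumin, so run triplicate 0, 300 and 750 mg/L spots at both pH values, in saline and your formulation, in one session. Use 2.5 mM dye in 10 mM citrate. If the formulation reads high, strengthen the buffer or lower the pH and retest. Adopt pH 5 if it is steeper and linear, with matching blanks and slopes, and otherwise keep pH 4.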